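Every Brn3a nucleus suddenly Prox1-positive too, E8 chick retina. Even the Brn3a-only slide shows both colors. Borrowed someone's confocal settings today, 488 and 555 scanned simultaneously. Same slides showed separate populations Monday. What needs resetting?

Switch back to sequential scanning. Two colors on the Brn3a-only slide points to bleed-through, usually 488 dye emission reaching the 555 detector.

1. Open Monday's raw image and reuse its settings, which may fix everything at once.
2. Otherwise, make two sequential tracks, each with only its own laser on.
3. Set detection to roughly 500 to 540 nm and 570 to 620 nm, then adjust power and gain to avoid saturation.
4. Reimage the Brn3a-only slide. The Prox1 channel should show only background. If nuclei persist, turn off the Brn3a laser, and if they vanish, recheck the tracks.

Your slides should be fine, but retake today's images before scoring them, and save the working settings under your own name.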